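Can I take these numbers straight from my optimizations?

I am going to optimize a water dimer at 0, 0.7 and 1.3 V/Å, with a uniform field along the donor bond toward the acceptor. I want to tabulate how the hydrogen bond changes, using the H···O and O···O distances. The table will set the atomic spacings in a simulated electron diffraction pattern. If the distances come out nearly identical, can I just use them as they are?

A water dimer's hydrogen-bond length stays almost level up to about 2 V/Å in such a field, even though its binding grows from about 0.5 V/Å onward. That causes trouble when someone reads an unchanged length as unchanged strength. For that question, they need the binding energy relative to monomers in the same field.

Your table, though, supplies atomic spacings for a diffraction pattern. That is a question about geometry, and length is exactly the right measure. A deeper energy well at the same separation gives you no reason to adjust the separation, and separate monomer energies would add nothing to those entries.

So go ahead as planned. Optimize at each field with the same method, basis set and tight convergence settings, then read the H···O and O···O distances from the final coordinates. Label them as equilibrium distances and state the field's size and direction. Nearly identical values are what you should expect over your range, so put them into the diffraction simulation as they stand.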